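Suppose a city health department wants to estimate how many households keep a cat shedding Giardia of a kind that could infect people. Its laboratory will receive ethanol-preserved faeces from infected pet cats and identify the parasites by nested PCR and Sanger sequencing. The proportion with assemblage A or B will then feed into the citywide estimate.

The estimate depends on how much B the typing finds. A cat can yield clean assemblage F sequences at both 18S and β-giardin yet yield B at glutamate dehydrogenase (GDH), probably because the assays prefer different assemblages. Stopping at two matching results therefore undercounts households.

Sequence all three loci for every cat. GDH usually fails, but its successes add B that the others overlook. Describe cats without A or B as "none detected", list the loci that worked, and enter the zoonotic proportion into the calculation as a minimum.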